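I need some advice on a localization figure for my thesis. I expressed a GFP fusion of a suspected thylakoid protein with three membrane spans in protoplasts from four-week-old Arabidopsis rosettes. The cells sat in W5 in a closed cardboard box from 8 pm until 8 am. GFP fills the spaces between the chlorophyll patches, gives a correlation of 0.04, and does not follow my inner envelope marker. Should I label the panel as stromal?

Repeat the incubation under light before labeling it. Inside that box, import could continue while thylakoid delivery stalled, producing exactly this pattern.

Use donors on a reversed cycle, with lights on from 8 pm to 8 am. Give half the transfected cells growth light and half darkness for those 12 hours at 22 °C, treating a stromal marker likewise. If only your fusion moves onto chlorophyll in light, toward a correlation of 0.7, label it thylakoid-associated. Evidence for this effect is narrow, so let your two plates decide.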